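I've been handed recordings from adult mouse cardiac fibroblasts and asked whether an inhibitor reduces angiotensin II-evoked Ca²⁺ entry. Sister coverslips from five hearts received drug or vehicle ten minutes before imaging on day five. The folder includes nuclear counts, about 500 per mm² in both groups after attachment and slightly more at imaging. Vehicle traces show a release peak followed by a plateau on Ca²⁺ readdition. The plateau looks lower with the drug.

A hasty analysis would overstate certainty by treating every cell as an independent replicate, so I'll compare by heart. Could the culture itself have suppressed entry? That happens when these fibroblasts spend days growing sparsely and turn myofibroblast-like. Mine were comfortably above the rough target of 300 cells/mm² from attachment onward, in both groups, and the controls show entry. There is no reason to replate. I'll subtract each cell's baseline before readdition from its plateau, average by heart and treatment, and report the paired difference with its confidence interval.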